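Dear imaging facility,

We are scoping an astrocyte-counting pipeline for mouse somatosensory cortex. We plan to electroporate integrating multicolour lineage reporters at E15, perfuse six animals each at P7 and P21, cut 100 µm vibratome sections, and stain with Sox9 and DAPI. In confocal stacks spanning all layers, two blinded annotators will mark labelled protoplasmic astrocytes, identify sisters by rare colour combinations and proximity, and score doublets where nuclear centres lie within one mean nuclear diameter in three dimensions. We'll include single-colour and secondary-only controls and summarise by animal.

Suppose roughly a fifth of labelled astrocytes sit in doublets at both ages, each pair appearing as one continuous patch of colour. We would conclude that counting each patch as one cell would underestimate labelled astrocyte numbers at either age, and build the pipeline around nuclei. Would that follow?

What matters to me here is whether one patch of colour can really contain two astrocytes. Cortical astrocytes divide locally after birth, and daughters inherit the same integrated reporters, so adjacent sisters could readily form a continuous territory with no visible boundary. The proposed observation is biologically plausible, and integration avoids the loss of label through repeated division.

I next ask whether the second nucleus could belong to something else. Astrocyte processes wrap around neurons and other glia, so DAPI alone could mislead. Sox9, together with reporter-filled cell bodies and protoplasmic morphology, makes that much less likely. Scoring in three dimensions guards against nuclei that merely overlap in projection. Centres within one nuclear diameter imply very close neighbours, but confocal stacks should usually distinguish two nuclear outlines. Some P7 pairs might still be completing division, yet that is an unlikely explanation for a similar fraction at P21, when proliferation has largely subsided. Occasional binucleate cells would be unlikely to erase the effect.

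Could shared colour falsely suggest sisterhood? It could, particularly for common combinations, but the counting conclusion does not depend on ancestry. Two unrelated astrocytes merged into one patch would still be counted incorrectly. Section boundaries, weak antibody penetration and the strict distance cutoff would mostly hide partners, making the observed doublet fraction conservative. Electroporation at E15 labels only a subset of astrocytes, but your claim concerns labelled cells, so that does not undermine it.

The arithmetic is also straightforward. If twenty of every hundred labelled astrocytes sit in pairs, they form ten patches, and patch counting returns ninety. That is an undercount of roughly a tenth at each age, even if a comparison between ages happens to be little affected.

I am confident that your conclusion would follow, since counting patches carries a clear risk of underestimating labelled astrocyte numbers at both ages. I would go ahead as planned and build the pipeline around nuclei.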